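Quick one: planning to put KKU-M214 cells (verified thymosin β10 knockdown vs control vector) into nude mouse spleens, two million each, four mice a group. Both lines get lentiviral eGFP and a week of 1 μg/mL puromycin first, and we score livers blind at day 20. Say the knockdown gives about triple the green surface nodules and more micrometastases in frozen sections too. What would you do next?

Let's follow the cells from dish to liver and ask what else each step does to them. We start with eGFP and the lentivirus. Could labelling change how the knockdown affects movement? Thymosin β10 sequesters actin monomers, whereas free eGFP has no particular affinity for actin. Both lines get it, integration effects average out in a pool, and nude mice mount little T-cell response against it. It would need a large effect specific to one line to manufacture a threefold difference, which is unlikely.

Puromycin deserves a closer look. If our knockdown and control vectors already confer resistance, that week won't select for eGFP, and we could be counting unequally labelled populations. Frozen sections scored by fluorescence would share that bias. However, we would need something like 90% versus 30% green cells, which is improbable after parallel transduction of related lines and obvious under the microscope. Quick flow cytometry before injection settles it.

Then there's the spleen, which delivers cells almost directly into the portal circulation. We bypass much of the invasion needed to leave a primary tumour, and faster growth could push more deposits above the visible threshold. Having more micrometastases too argues against simple enlargement of the same number of deposits, although better survival after arrival could contribute.

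So we'd take the result as good evidence that thymosin β10 knockdown increases liver colonisation in this model. Next we'd test specificity with an shRNA-resistant thymosin β10 rescue and a second, independent hairpin, checking migration, invasion and proliferation in culture before repeating in mice. From the existing animals, we'd confirm tumour identity by H&E, check that knockdown persisted, and compare splenic tumour burden and Ki-67. If rescue brings nodule counts back towards control, we'd pursue the mechanism, comparing liver seeding at one to three days with later outgrowth.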